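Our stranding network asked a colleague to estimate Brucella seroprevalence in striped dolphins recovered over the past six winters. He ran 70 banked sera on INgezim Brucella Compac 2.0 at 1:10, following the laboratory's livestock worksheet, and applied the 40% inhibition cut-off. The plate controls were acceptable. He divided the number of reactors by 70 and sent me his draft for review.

Rerun the sera at a final dilution of 1:20, using 5 µL serum and 95 µL diluent per well, and retain the 40% cut-off. The draft probably overstates exposure. Concentrated dolphin serum can block the kit's antibody without Brucella exposure, so expect some 5 to 10% of unexposed animals to react at 1:10, and about a quarter at 1:5. Acceptable plate controls cannot reveal this. Going to 1:40 risks missing infected dolphins.

Describe 1:20 as provisional, since the evidence is thin and weak responses or degraded carcass sera may behave differently. To check it, run duplicates at all four dilutions using culture-confirmed cases and dozens of previously seronegative captive dolphins without wild contact or suggestive illness. Of the dilutions that leave every negative below the cut-off, keep the one finding the most cases, and try it on independent sera if possible.

Report the revised seroprevalence with a confidence interval. A negative Rose Bengal test should not overrule a remaining reactor. Confirm infection by culture and PCR, preferably on cerebrum and cerebrospinal fluid.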